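Dear student,

A margarine technologist would naturally assume that green tea extract behaves like its advertised antioxidants, which are barely acidic. Yet a commercial extract can bring the water phase near pH 4, possibly because the maker adds acid as a stabiliser.

Similarly, an analyst may credit the loss of a sugar-chain peak to the fucose-removing enzyme just added. But chains without fucose can vanish too, probably through a trace of another enzyme in the preparation. In both cases, the name covers only part of the contents. Now consider your plan.

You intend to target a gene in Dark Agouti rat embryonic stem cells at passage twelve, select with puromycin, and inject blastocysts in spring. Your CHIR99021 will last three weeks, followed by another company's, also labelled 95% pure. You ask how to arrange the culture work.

Midway, you will exchange one set of unlisted ingredients for another, and sensitive systems can respond to those as well as to the named compound. Your inhibitor, like the extract or enzyme, could produce effects that you would misattribute, perhaps to selection.

With CHIR99021, a supplier change can double aneuploidy, or worse, in roughly three passages, while the dishes look fine. Impurities may be responsible, though that is unproven. So freeze your working stock now and save some old compound. Split one karyotyped vial between the two products, passage three times at 48-hour intervals, and read about 55 coded, G-banded spreads from each. Change over only if euploidy meets our injection threshold and the confidence interval rules out a drop you couldn't accept. If it is inconclusive, count more spreads.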